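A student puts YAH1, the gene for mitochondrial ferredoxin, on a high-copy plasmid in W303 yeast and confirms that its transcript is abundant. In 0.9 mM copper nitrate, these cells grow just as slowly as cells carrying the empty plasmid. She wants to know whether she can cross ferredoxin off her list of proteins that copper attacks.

**Does this result exclude ferredoxin?**

It does not. W303 has working Hap1, a respiratory regulator, and may have capacity to spare, although that explanation is unproven.

**What should she do next?**

She should repeat the comparison in Hap1-defective BY4741, with and without restored HAP1, expecting protection only while the defect remains. Within W303, she should test whether weakened YAH1 alleles cause sensitivity at a barely inhibitory copper dose.

**Would deleting SOD2 sharpen the test?**

It would backfire. Extra ferredoxin then increases copper sensitivity, probably because its fragile clusters release iron.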